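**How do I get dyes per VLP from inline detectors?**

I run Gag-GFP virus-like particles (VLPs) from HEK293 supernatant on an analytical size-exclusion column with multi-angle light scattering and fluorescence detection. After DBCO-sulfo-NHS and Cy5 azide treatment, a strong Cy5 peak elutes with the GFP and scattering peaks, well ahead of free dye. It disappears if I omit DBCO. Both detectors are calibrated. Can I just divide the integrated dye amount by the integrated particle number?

Run labelled vesicles from mock-transfected cells before assigning that peak to VLPs. Extracellular vesicles overlap VLPs in size and co-elute with them, yet can react so much more strongly that they carry nearly all the Cy5. Omitting DBCO cannot reveal this, because the vesicle labelling is real conjugation.

Call your control-subtracted ratio M. Count the collected peak by GFP and scattering nanoparticle tracking, giving the vesicle fraction f = 1 − GFP count/total. Label the mock vesicles at your mixture's vesicle concentration, with the same chemistry and culture history, and measure their ratio, E. Dyes per VLP is then (M − fE)/(1 − f). Propagate the replicate errors. If fE matches M, vesicles suffice to explain your peak.

Since mock vesicles are only a stand-in, image the fraction too. Report the share of GFP spots with a Cy5 peak within about 200 nm, and compare their Cy5 brightness with that of Cy5-only spots. The evidence for this imbalance is narrow, so let your own measurements establish its size.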